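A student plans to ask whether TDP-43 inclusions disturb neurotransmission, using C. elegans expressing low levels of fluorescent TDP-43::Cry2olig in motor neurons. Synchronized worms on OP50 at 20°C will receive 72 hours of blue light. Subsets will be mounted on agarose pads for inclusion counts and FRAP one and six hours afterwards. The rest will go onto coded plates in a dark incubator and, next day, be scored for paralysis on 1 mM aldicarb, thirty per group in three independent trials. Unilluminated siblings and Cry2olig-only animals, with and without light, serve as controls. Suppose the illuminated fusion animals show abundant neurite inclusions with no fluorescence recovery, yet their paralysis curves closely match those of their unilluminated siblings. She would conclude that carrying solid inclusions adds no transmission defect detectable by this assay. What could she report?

Her conclusion depends on the worms carrying inclusions while they lie on aldicarb, so I want to know what happens to those inclusions once the light goes off. She sees them at one and six hours in mounted subsets, but tests transmission the next day in different animals kept in darkness. Nothing records what remains by then.

Simple reversal of Cry2olig clustering takes roughly tens of minutes, so inclusions surviving six hours are probably held together by more than the light switch. Absent fluorescence recovery also supports a solid-like state. However, FRAP measures exchange over minutes and cannot show that a deposit will last overnight. Neurons could dismantle it with chaperones, degrade it by autophagy, transport it out of the neurite or expel it. With low expression and no further light, little may replace it. The inclusions may well persist, but matching curves could also mean that the burden fell and transmission recovered.

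I also considered whether blue light or Cry2olig itself alters aldicarb sensitivity, but the Cry2olig-only groups cover that. They would also expose a defect caused by the fusion without illumination, and her word “adds” properly allows for one. Opposing changes in cholinergic and GABAergic signalling could cancel, and subtle defects could escape notice, but she already limits her claim to what this assay detects. That qualification does not help if the inclusions have gone before the assay begins.

As things stand, she could report that illumination produced inclusions with no detectable exchange up to six hours afterwards, and that aldicarb sensitivity the next day closely matched that of unilluminated siblings. I am confident in that reading, while the stronger one carries a real, though hard to size, risk of describing animals that had already cleared much of their burden. I would add one precaution: repeat the counts and FRAP on illuminated and unilluminated worms from the coded plates when the aldicarb test starts. If abundant immobile inclusions still distinguish the groups, her conclusion is reasonable.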